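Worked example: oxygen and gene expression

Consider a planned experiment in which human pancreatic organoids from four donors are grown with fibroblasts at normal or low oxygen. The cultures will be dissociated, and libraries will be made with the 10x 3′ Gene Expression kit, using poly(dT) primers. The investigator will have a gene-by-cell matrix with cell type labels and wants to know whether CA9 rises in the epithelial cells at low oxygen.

The standard gene counts are the right input here. Extra care is needed when such cultures are measured with 10x Flex, which detects transcripts through gene-specific probes. There, one probe can contribute nearly all of a gene's counts, and the summed matrix hides the imbalance, so key genes deserve inspection probe by probe.

This experiment captures RNA by its poly(A) tail. It has no gene-specific probes, so there are no probe totals to compare and none to filter or average.

Proceed in the ordinary way. Remove poor-quality cells and doublets, and confirm the epithelial labels using markers other than CA9. For each donor and oxygen level, add up the raw counts of every gene across the epithelial cells, giving eight pooled profiles. Fit a count model in a package such as edgeR or DESeq2, with library size normalization and terms for donor and oxygen. The donors provide the replication. Plot the four paired CA9 values to show how consistent the response is, and report the fold change and adjusted p-value from the standard counts.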